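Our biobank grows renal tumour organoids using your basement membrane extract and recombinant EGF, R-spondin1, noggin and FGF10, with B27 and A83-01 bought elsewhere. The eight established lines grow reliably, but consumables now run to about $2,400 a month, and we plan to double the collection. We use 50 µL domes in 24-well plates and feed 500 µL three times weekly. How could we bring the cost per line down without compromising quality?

Start by banking lines you aren't using and shrinking culture volumes, then trim the recipe, which is probably richer than you need. You spend about $300 per line monthly, so keeping only eight of sixteen growing would hold routine costs level.

- Authenticate before expanding. Normal kidney cells often overtake renal tumours in this medium, so reliable growth doesn't establish identity. Compare each line's mutations or copy number with its tumour (VHL and 3p loss for clear cell), as STR matching won't settle this. Restart any failures from early vials.
- Try dropping R-spondin1, noggin, FGF10 and A83-01. Adult renal tumours generally don't need them, and R-spondin1 and A83-01 favour normal kidney, so omit those two from new and restarted adult cultures. In two or three verified lines, withdraw the four individually and together, comparing growth and tumour variant fraction over three passages. Restore any factor a line needs, and test rare subtypes and childhood tumours separately.
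- Freeze five to ten vials per verified line, and test a thaw before stopping it.
- Use 25 µL domes with 250 µL medium in 48-well plates for maintenance, halving consumption per well. Slow lines can usually take two feeds weekly, saving another third of their medium.
- Request bulk pricing on what remains, reserve one matrix lot and freeze factors in single-use aliquots.

If a line does need R-spondin1 or noggin, conditioned media are much cheaper, provided you have time for batch testing. Leave EGF alone, since most lines need it and it costs little, and keep domes above roughly 70% matrix so they hold.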